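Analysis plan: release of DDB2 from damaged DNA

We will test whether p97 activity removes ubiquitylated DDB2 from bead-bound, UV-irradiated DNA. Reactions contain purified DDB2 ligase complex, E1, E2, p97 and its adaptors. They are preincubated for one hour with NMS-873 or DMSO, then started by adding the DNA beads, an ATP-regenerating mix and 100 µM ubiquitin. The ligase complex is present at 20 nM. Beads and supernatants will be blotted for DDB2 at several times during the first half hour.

The inhibitor arm will be interpreted as a straightforward block of extraction. Pretreatment is a concern in living cells, where inhibiting p97 or the proteasome can suppress a later burst of ubiquitylation, probably because uncleared conjugates drain the free pool. That effect varies between laboratories, and anyone extending this work to cells should check it against vehicle. In these reactions, ubiquitin is supplied fresh and in large excess after the preincubation, so the drug cannot have depleted it beforehand.

We will therefore keep the preincubation and use the standard analysis.

1. Quantify modified and unmodified DDB2 in equivalent portions of beads and supernatant, using unsaturated exposures.
2. Calculate the released fraction as modified DDB2 in the supernatant divided by modified DDB2 in both fractions.
3. Subtract the background fraction obtained in reactions lacking p97.
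4. Compare drug with DMSO at each time across independent reactions.

Reduced release with NMS-873, accompanied by more modified DDB2 on the beads, will support p97-dependent extraction.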